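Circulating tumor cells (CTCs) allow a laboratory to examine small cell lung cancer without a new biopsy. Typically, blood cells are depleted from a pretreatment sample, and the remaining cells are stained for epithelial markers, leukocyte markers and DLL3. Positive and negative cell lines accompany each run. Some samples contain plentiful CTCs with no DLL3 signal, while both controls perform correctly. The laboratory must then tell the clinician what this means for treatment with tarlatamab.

Compare the stain's epitope with the drug's before interpreting the result. Tarlatamab binds the extracellular domain, whereas some diagnostic antibodies bind the cytoplasmic tail. A differently spliced tail can apparently abolish staining in a tumor that remains sensitive to the drug. Cell lines give no warning because they do not represent the patient's transcripts.

If a tail antibody was used, report "cytoplasmic epitope not detected; drug binding undetermined" and perform two checks. First, stain another pretreatment aliquot with a validated extracellular antibody, ideally leaving the cells unpermeabilized. Second, amplify and sequence the transcript's tail-encoding region beside a control that stains positive. Measuring total RNA abundance cannot separate isoforms.

Extracellular signal together with altered tail splicing favors a false negative. Absence of both signals, with scant transcript, favors low expression in the sampled cells.

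The mechanism rests on limited evidence, its frequency is unknown, and the checks lack clinical validation. Although a low score is generally unfavorable, a negative tail stain alone does not justify withholding treatment.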